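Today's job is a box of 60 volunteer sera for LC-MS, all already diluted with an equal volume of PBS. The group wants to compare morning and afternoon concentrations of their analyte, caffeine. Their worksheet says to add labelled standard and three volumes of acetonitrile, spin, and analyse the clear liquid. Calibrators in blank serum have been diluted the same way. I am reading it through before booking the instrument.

Does the PBS matter? It would if I were keeping a small protein dissolved while precipitating albumin. Salt makes such proteins fall out at lower acetonitrile percentages, which is why that job calls for plain water and about 60% solvent. But caffeine is a small molecule that stays dissolved in this mixture at serum concentrations, with or without PBS. I want all the proteins in the pellet, so there is no narrow separation between proteins to protect. I will follow the worksheet as written, with the usual calibrators and controls.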